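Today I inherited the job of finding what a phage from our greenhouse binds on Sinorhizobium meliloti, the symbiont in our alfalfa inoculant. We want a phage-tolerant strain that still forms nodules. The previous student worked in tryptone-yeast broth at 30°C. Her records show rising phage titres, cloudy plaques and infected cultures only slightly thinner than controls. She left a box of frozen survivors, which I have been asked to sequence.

I doubt that box holds many mutants. With killing this weak, ordinary cells survive too, perhaps because they display little receptor in rich broth. I first need conditions in which the parent dies.

I will grow exponential cells in tryptone-yeast and in defined rhizobial media with different carbon sources. Each will start at 10⁵ CFU/mL, with or without one phage per cell, and I will follow optical density until the controls level off. I will divide infected curve area by control area and take a medium giving a low ratio and visible clearing.

That medium then stays fixed for precultures, selection, three rounds of streaking and all retests. I will try 10⁴–10⁵ cells with 10⁸ PFU per well, adjusting the inoculum until 20–80 of 90 wells stay clear. Only confirmed, independent mutants will be sequenced with the parent, followed by adsorption, complementation and nodulation tests.

This reasoning comes from a few Pseudomonas phages, and results elsewhere are mixed. My curves will have to show whether it applies to rhizobia.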